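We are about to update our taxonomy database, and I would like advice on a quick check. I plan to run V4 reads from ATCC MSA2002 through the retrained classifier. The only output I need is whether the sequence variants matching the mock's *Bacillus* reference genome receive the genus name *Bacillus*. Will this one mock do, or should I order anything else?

That mock will do. Your test concerns the name attached to a sequence, and the number of reads carrying that sequence does not enter into it.

A second supplier's mock earns its cost when extraction kits are being ranked on relative abundance. There, MSA2002 can mislead, because at least one lot returns much more *Bacillus* than calculated across extraction methods. An inflated share leaves the sequences themselves unchanged, so it cannot alter your answer.

Denoise the reads as you normally would. Align the variants to the 16S copies in the strain's reference genome, so that you establish their identity independently of the classifier. Classify the matching variants with the new database at your production confidence threshold, and read off the genus labels. If one is unassigned or named differently, inspect the database's entries and naming conventions, along with the region used for training.

Go ahead with the ATCC reads alone, and pass this check if those variants are labeled *Bacillus*.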